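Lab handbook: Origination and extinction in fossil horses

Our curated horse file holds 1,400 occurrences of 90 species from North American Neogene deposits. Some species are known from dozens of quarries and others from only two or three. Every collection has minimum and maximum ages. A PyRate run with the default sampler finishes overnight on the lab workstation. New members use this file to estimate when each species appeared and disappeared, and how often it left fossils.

A quick analysis that gave every species the same preservation rate could make the ranges of rarely fossilised horses too short. Keep -mG, which allows Gamma-distributed differences among lineages. That option can cause false convergence when thousands of taxa force a switch to Gibbs sampling, leaving stable-looking replicates with conflicting rates. Our 90 species run comfortably under default Metropolis-Hastings, so that combination does not arise.

1. Prepare ten age-randomised replicates to carry dating uncertainty forward. Draw one age per collection, because fossils found together should share a date.
2. Run -PPmodeltest, because preservation may vary through time as well as among species.
3. Fit the chosen model with the default sampler and -mG, so that common and scarce horses can have different rates.
4. Discard burn-in, inspect the traces, and extend until all effective sample sizes exceed 200, because short chains give unreliable intervals.
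5. Compare preservation rates across replicates, because any single chain describes only the region it has visited.
6. Pool the converged replicates and report their estimates, so that the intervals include uncertainty in the ages.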